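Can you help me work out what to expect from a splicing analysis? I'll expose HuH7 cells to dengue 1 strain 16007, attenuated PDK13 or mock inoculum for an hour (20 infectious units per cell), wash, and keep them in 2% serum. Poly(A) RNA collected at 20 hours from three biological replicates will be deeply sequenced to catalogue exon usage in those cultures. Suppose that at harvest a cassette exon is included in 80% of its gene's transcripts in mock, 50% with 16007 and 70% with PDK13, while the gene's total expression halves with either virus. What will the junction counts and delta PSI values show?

Junction-based PSI assumes that both isoforms are captured equally well and that host transcripts get enough reads. Your material should meet both conditions. Cassette isoforms normally share a poly(A) tail, and dengue RNA lacks one, so it shouldn't swamp the libraries. Halving expression reduces both isoforms' counts without biasing their ratio, widening the sampling error only about 1.4-fold.

The strains could replicate at different rates, so their ranking might change at another time. That would matter for a claim about their intrinsic effects on splicing, but it doesn't affect a catalogue of these cultures at 20 hours.

At equal effective depth, if mock gives about 160 reads on each inclusion junction and 40 on the skipping junction, expect about 50 on each and 50 skipping with 16007, and 70 on each and 30 skipping with PDK13. Average the two inclusion junctions before calculating PSI, and you will recover about 80%, 50% and 70%. Delta PSI against mock will be about −30 points for 16007 and −10 for PDK13, with PDK13 sitting 20 points above 16007. The 10-point shift will need several hundred informative reads or more per condition to resolve.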